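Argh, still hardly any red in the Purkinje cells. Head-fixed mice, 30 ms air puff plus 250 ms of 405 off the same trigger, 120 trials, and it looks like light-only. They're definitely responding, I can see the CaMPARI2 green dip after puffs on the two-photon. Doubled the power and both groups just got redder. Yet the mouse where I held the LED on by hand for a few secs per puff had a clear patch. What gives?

Your flash is probably ending too early. Calcium takes time to rise after the puff, and CaMPARI2 probably takes longer still to reach its convertible state, so those 250 ms mostly sample baseline. That explains why more power reddened both groups, while a few seconds of light caught the response. A short flash can work best starting 500 to 750 ms after a brief stimulus, but that lag doesn't hold in every preparation, so check it in your Purkinje cells.

Use the green dip to guide the timing, since it reports the calcium-bound state you want to convert. Average it around puff onset in trials without 405, then place the flash over the trough. My starting guess would be a 500 ms delay and 1 s of light at the original power. Drop to 30 to 60 trials to limit background, and let the green recover between puffs.

To confirm it, compare 250 ms flashes starting at 0, 250, 500, 750 and 1,000 ms at equal dose, alongside light-only. Check the actual LED and puff onsets first, because valve and tubing lag make the flash effectively earlier still.

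If contrast stays poor, spontaneous complex spikes at around 1 Hz may be swamping the extra one from each puff. Try a short burst of puffs per flash, and shield the eyes, since the flash itself can drive climbing fibers. Measure in the dendrites where you saw the dip. Your fallback is to automate the 2 to 3 s exposure that already worked, with a matched light-only control.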